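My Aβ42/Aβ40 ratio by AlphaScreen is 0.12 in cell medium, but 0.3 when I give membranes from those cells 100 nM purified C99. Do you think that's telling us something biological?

Probably not yet. A ratio of 0.12 is normal for medium, and cell-free assays often give higher values, so I'd suspect the change of assay first. I'd consider these causes, in order:

1. The reaction conditions are reducing processivity. Detergent, lipids and pH all affect how far γ-secretase trims before releasing Aβ. If you use CHAPSO, try 0.25% with about 0.1% phosphatidylcholine at pH 7.0 and 37 °C, alongside detergent-free membranes.

2. The readout differs between matrices. Background inflates the weaker Aβ42 signal disproportionately, and 100 nM C99 can compete for antibodies against shared epitopes. Make both standard curves in inhibited reaction mix containing C99, and use unconditioned medium for the medium standards. Subtract a matched reaction containing 10 µM L-685,458, which also accounts for Aβ already in the membranes.

3. The substrate differs. Purified C99 aggregates readily and may be processed differently from membrane-embedded substrate. Frozen stocks can also distort the signal at low C99, probably because Aβ aggregates bridge the beads. Use a prep straight after purification, spun at 100,000 g for 30 minutes, and check that it matches your cells' APP variant.

4. Medium underreports Aβ42 production. It contains only what survives uptake, degradation and sticking to plastic, so try a 4 to 6 hour collection into low-binding tubes.

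Check the readout first, since that takes only an afternoon. Spike synthetic Aβ42 and Aβ40 at 1:10 into both matrices, near your usual concentrations, and read them at two or three dilutions alongside unspiked blanks. If the reaction mix returns about 0.3, you have your explanation. Synthetic peptides can miss aggregation artifacts, so also dilute a real reaction and check that each peptide's dilution-corrected concentration stays constant.

If both checks pass, incubate the membranes without added C99, provided they carry enough APP fragments, and subtract the time-zero signal. A ratio near 0.12 implicates the added substrate, while 0.3 points to reaction conditions or losses from medium. Look at each peptide separately, because low Aβ40 raises the ratio too.

If the gap survives all this, confirm it by immunoprecipitation and mass spectrometry. A compartment effect then becomes plausible, since broken membranes expose enzyme pools that contribute little to secreted Aβ.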